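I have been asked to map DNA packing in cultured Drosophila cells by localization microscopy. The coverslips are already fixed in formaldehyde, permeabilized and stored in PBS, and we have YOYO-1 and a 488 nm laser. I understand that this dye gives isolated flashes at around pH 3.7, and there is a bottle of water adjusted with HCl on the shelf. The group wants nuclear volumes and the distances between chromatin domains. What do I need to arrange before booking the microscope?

Above all, I need to let the pH fall over hours on the sample. Pouring on the acidic water can shrink fixed nuclei by roughly 40% in volume within ten minutes, even though so little salt would suggest swelling. It also gives high background, few localizations and fast bleaching. A slow approach to a similar pH distorts much less.

I will treat the cells with RNase, stain with about 12 nM YOYO-1 for 45–60 minutes so that dye reaches the nuclear center, and wash. Then I will seal them in fresh PBS containing 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose. This removes oxygen and slowly makes gluconic acid. I cannot use yesterday's mixture, which is already acidic and would bring back the sudden change. Pyranose oxidase is no substitute because it does not acidify.

The booking must allow for a wait of three to five hours. I will follow pH in a parallel preparation, expecting it to pass below 4 at around three hours and settle near 3.7 by five. I can record once fluorescence is down to roughly 20% of its starting level and separate flashes appear under 1–2 kW/cm² at 488 nm.

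The shrinkage figure rests on limited evidence from one human cell line, and the mechanism is unknown, so fly cells need their own check. I will pulse a fresh culture with EdU for about 12 minutes, fix it and attach a far-red dye. Confocal stacks of the same nuclei before and after acidification will give me volumes and nearest-neighbor distances between focus centroids. I must count the foci too, because about a tenth typically go undetected afterward, which raises the distances without any swelling. Even good agreement will leave preservation below confocal resolution unproven.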